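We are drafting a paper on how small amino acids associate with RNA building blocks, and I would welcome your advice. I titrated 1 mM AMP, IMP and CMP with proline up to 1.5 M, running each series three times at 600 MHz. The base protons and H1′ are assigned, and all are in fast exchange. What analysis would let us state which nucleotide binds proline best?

Plan to use all your assigned signals, because choosing one representative per nucleotide can decide the winner by accident.

Begin with a diagnostic fit for every proton, using δ = δ₀ + Δδmax·L/(Kd + L) at proline concentration L, and get intervals from your replicates. Extreme constants often belong to signals that hardly move or hardly curve. A nucleotide giving only straight lines must stay unranked.

Provided any disagreement is confined to those weak signals, refit each nucleotide with a single Kd and proton-specific δ₀ and Δδmax. Unlike an average, this lets the larger shifts count most. Base your order on it, and publish the per-proton values too.

When large, saturating shifts disagree beyond their uncertainty, examine pH, metal binding and reference drift. Report unresolved conflicts as separate apparent constants.

Before naming a winner, confirm that it stays first as each proton is set aside. If it slips, describe the result as probe-dependent and specify the proton. Seek a second experimental technique for the paper, as shared fitting still lacks validation for amino acid–nucleotide pairs.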